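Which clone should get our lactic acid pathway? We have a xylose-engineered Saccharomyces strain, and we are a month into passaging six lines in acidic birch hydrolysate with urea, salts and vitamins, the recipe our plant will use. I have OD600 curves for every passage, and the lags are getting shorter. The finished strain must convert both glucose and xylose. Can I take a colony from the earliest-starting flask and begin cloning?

Move most lines into hydrolysate with 10 g/L yeast extract and keep evolving before you choose, restarting each passage at OD600 0.1 or less. Xylose is eaten after hexoses and acetate, so underfed lines can become tolerant while stopping short of it. Some lines grown dense with extract later consume it on urea and salts too. Screen clones from every line in concentrated plant medium, and pick your host by leftover xylose and final biomass before lag. The evidence is limited, so assay your spent medium. If the xylose is already gone, you may not need extract.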